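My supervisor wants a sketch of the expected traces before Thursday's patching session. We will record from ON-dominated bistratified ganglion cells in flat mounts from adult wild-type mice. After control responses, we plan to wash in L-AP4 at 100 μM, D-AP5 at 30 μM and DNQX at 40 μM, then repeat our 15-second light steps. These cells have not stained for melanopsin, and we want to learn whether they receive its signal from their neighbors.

I was about to draw a flat line, but that assumes DNQX silences the OFF pathway. At 40 μM it may spare GluK1 kainate receptors, leaving some excitation in darkness for light to withdraw. So I will draw a small hyperpolarization lasting the entire step, then recovery with a possible burst. ON dominance is no protection, because L-AP4 can unmask OFF input.

The nearly flat line belongs in an extra panel, with 1 μM ACET added to block GluK1.

Thursday's order will be control, L-AP4, all three drugs, then all four, testing about 11 to 13.5 log photons/cm²/s each time. I will measure the last five seconds against baseline along the voltage floor between spikes, and look at offset separately. Some cells will spend equally long without ACET to control for wash-in.

Reports conflict, and population spike data can miss this leak, so the sketch needs testing on our rig. I will invoke melanopsin only for a slow, lingering depolarization that grows with intensity and persists in ACET.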